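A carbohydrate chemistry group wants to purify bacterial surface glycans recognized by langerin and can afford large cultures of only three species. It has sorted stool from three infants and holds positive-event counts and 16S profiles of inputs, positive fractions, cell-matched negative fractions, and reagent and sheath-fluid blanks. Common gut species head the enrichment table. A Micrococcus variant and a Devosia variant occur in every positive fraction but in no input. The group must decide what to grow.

**Question 1. Why should the group not simply scale up the top three species?**

The table cannot rank organisms without input reads, yet they may carry the glycans being sought. A scarce binder can become detectable only once the sorter has concentrated it. Micrococcus suggests skin and Devosia suggests soil, but a cell introduced during collection can still be selected because langerin recognizes it. Its glycan would serve the chemists equally well. High scores also need confirmation, since staining can be nonspecific.

**Question 2. How should the candidates be assembled?**

Make two lists. For the first, take variants found in all inputs and exceeding 0.1% in two or more. Within each infant, compute f × p / u, where f is the fraction of events that were positive, p is relative abundance among positive cells, and u is relative abundance in the input. Rank the averages and verify that they do not follow input abundance.

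For the second, collect variants missing from inputs but recurring in positive fractions. Assign no scores, because an invented denominator would decide the outcome. Demote those with comparable levels in either blank or the negative fractions. Habitat alone is no reason for removal.

**Question 3. What earns a species a large culture, and what can be claimed about it?**

Grow small pure cultures from both lists, including every species matching a chosen variant. Evidence on which list yields more binders is thin, so let these tests decide. Measure staining by flow cytometry at the sorting concentration and over a titration, with unstained and detection-antibody-only controls. Require inhibition by 20 µg/mL mannan and, separately, by 10 mM EGTA. Scale up as many as three species that pass, using the same growth conditions.

A failure is inconclusive, since glycans depend on strain and medium. A success from the second list is a binder detected only after sorting. Attributing its glycan to the infant microbiota requires independent support, such as targeted qPCR on the original stool.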